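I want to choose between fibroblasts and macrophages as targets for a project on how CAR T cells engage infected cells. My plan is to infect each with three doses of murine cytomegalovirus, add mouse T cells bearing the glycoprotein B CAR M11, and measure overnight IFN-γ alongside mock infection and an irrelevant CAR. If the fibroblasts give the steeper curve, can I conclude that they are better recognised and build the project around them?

Ranking targets by cytokine slope is the usual shortcut, but it assumes that the targets supply all the stimulation. Virions carry glycoprotein B and activate mouse M11 cells by themselves in vitro, increasingly with dose. A steeper curve might therefore reflect more released virus, more surface antigen or both. My negative controls would be silent in every case.

I need target-free wells: 50,000 T cells for 24 hours with medium or purified virions at a multiplicity of infection of 0.5–8. I'll compare M11, irrelevant-CAR and non-transduced cells, with 1 μg/mL anti-CD3 and anti-CD28 as the positive control. I'll also test cell-free supernatant from each target type, infected and uninfected, collected over the coculture interval. An inactive supernatant won't exclude virions acting close to the cells.

The choice itself needs evidence about the cells. For each type, I'll stain surface glycoprotein B and measure specific lysis by six-hour release of virus-encoded luciferase, treating a negative as inconclusive. I'll build the project on a target that shows both staining and lysis, and drop the ranking by IFN-γ.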